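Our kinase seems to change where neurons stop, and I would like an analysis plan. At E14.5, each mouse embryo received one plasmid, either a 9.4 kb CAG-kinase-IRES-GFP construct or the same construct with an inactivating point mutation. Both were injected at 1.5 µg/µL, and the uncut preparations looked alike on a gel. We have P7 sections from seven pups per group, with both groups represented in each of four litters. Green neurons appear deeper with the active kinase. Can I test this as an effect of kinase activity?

Calculate one mean normalized depth for each pup and compare active with inactive kinase, accounting for litter. Your design supports that ordinary comparison.

Delivery can create a depth difference of its own when plasmids differ in length or supercoiling. In a mixture, the smaller, faster DNA apparently penetrates farther from the ventricle and labels additional early-born, deep neurons, while the larger is biased toward late-born, superficial ones. A small reporter can then mark cells that lack a large effector. In your experiment, GFP and kinase are on one molecule, and the two versions have the same length and gel appearance. There is no mobility difference to correct, so proceed as follows.

1. Code the slides so that the scorer does not know the construct.
2. Choose about three sections per pup from the same cortical area and rostrocaudal level, and image them with consistent settings.
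3. Use a nuclear counterstain to outline the pia and the white matter border. Mark all green somata, including any in the white matter.
4. Divide each soma's distance from the pia by the local cortical thickness. Average these values for each pup, and also plot the fraction of cells in ten equal depth bins, with a separate bin for white matter.
5. Fit `mean depth ~ construct + litter` to the fourteen values. Including litter helps absorb differences in embryo age at surgery. Individual cells are not independent replicates.
6. Report the construct effect with its confidence interval and show every pup, since electroporation varies between embryos. Use the bins to see whether the whole band moved or a subset of cells stopped short.

If the active group lies consistently deeper than its littermate controls, you can conclude that the expressed kinase alters neuronal position in a way that depends on its activity.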